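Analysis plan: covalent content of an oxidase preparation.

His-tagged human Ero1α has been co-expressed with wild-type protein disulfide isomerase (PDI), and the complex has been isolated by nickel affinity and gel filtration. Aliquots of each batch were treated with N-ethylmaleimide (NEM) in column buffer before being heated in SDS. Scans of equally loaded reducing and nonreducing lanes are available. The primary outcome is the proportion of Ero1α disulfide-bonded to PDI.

NEM was applied to folded PDI retaining its resolving cysteine, Cys400, which apparently stays buried, escapes blocking and cleaves the link during unfolding. Most linkage can be missed, regardless of NEM dose or time. We will therefore treat 1 − (nonreduced ÷ reduced Ero1α monomer intensity) as a lower bound. We will compare it with the partners' molar ratio on reducing gels and with an identically processed Cys400-to-alanine complex, which must migrate like the wild type. Equimolar co-purification with much higher mutant linkage will suggest bond loss, although the mutant may overstate native occupancy.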